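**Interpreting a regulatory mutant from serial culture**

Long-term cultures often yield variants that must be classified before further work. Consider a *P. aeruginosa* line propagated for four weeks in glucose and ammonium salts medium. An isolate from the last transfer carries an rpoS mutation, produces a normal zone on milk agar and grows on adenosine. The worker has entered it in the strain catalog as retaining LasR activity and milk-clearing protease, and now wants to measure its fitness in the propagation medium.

The catalog entry can stand, and an ordinary competition will measure fitness. A normal zone conceals cheating by rpoS mutants when the food is protein, because they then depend on aminopeptidase released by other cells. Glucose and ammonium require no extracellular proteolysis, so that dependence does not arise here.

Mix the isolate with a neutrally marked ancestor in the propagation medium, and count both before and after one transfer cycle. Relative fitness is ln(final/initial count) for the isolate divided by the same quantity for the ancestor. Average this over independent cultures.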